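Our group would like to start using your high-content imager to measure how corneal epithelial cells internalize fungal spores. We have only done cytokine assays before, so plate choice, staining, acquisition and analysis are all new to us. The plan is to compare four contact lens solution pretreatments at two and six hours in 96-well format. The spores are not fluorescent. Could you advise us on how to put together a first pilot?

I would run one plate with all spores labelled green beforehand and a host membrane stain, scoring uptake by position in confocal z-stacks. Use the pilot mainly to prove that you can tell inside from outside.

Seed about 15,000 to 20,000 cells per well in a black, thin-bottomed imaging plate, aiming for 70 to 80% confluence, and fill the outer wells with PBS. Four solutions plus medium alone, in triplicate at both times, take 30 wells. Add cells alone, spores alone, and an uptake control with 1 to 2 µM cytochalasin D present throughout, alongside matched DMSO. Test the drug on spores alone too, as it can suppress their metabolism. If you are pretreating the cells, check first that they tolerate the exposure, since lens solutions can damage membranes.

Label spores with 0.1 mg/mL FITC in carbonate buffer, around pH 9, for an hour, then wash well and check that they still germinate. Add two to five per cell, keeping serum constant, and spin at 200 g for three minutes. Start the six-hour wells four hours before the two-hour wells so that everything finishes together.

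At the end, wash gently and fix in 4% formaldehyde for 15 minutes. Without permeabilizing, outline the membranes with red wheat germ agglutinin, 5 µg/mL for 30 minutes, and add a far-red nuclear stain such as DRAQ5. Red phalloidin after brief permeabilization is an alternative outline.

Start at 40x confocal, with nine to sixteen fields and slices at most 1 µm apart through the whole cell, aiming for 500 cells and at least 100 cell-associated spores per well. Score only fully enclosed spores as internal, checking side views, since those resting on top can look internal in one plane. Report the percentage of cell-associated spores inside, the percentage of cells with internal spores, spores per cell and cell count, then repeat on three separate days for the real comparison.

An outside stain is easier to automate, using an antifungal antibody or calcofluor white (10 to 25 µg/mL, live, for ten minutes in the cold). However, spores on epithelial cells can stain weakly with calcofluor while still outside, inflating uptake even when spores alone stain well. This may not apply to corneal cells, but trust either stain only once it agrees with your stacks.

Before all this, try spores alone in medium for six hours. If they form long germ tubes, shorten the late time point.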